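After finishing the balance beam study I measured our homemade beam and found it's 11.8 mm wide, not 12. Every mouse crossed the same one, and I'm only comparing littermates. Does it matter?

No, it doesn't matter. Every mouse crossed the same beam, so the width was identical for all groups and your littermate comparison is valid. The difference is also under 2%, far smaller than the steps used to make the task harder, such as going from 12 mm to 6 mm.

There is nothing to correct or repeat. Report the width as 11.8 mm in your methods, analyze the data as planned, and keep the same beam for any follow-up cohorts.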